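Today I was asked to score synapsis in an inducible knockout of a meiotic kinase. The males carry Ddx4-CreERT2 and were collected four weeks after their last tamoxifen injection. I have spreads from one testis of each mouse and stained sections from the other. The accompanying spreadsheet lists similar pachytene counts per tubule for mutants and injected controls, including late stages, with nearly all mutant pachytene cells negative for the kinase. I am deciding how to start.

A late harvest enriches for cells that escaped deletion when deficient spermatocytes die without replacement. That would leave me with reduced pachytene counts and survivors that mostly contain the kinase. Here the counts match controls through late pachytene and nearly all the cells are negative, so the population I need is present at four weeks. I have no reason to request earlier collections. I will blind the existing spreads, score synapsis in stage-matched nuclei, and compare the genotypes with each mouse as one replicate.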